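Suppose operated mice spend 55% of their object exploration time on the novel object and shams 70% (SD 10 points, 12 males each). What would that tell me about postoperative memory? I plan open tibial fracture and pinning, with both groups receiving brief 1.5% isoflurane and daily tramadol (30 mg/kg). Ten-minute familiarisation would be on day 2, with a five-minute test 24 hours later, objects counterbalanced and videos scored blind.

Let's mark chance at 50% and place both groups against it. Each mean has a standard error of about 2.9 points, so the 95% interval is roughly 64 to 76% for shams and 49 to 61% for operated mice. The gap is 15 points, with an interval of about 7 to 23.

Now we consider the leg. Could a sore mouse score lower simply because it moves less? Our measure is a share of exploration time, so a mouse that splits 40 seconds as 28 and 12 scores the same as one that splits 20 seconds as 14 and 6. Lameness has no obvious reason to favour the familiar object. To erase most of the preference, it would have to leave mice parked beside one object, or sampling so little during familiarisation that they never learned the objects. Mice with a pinned tibia generally get around by days 2 and 3, despite some limp, and ten minutes gives ample opportunity for the few tens of seconds of investigation usually needed. A modest fall in activity is plausible, but one that severe is unlikely. We can confirm this from total object exploration in both sessions' videos.

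We might also wonder about isoflurane and tramadol, since either can affect behaviour. Both groups receive them, however, and shams still reach 70%, so the regimen alone neither prevents learning nor explains the gap.

We would read this as impaired 24-hour object recognition memory after fracture surgery, relative to shams given the same anaesthetic and analgesic. The effect is large, about 1.5 standard deviations, and operated mice show no clear novelty preference, although some memory may remain. Because learning takes place after surgery, the result covers encoding, consolidation and retrieval together, and describes an early deficit at days 2 to 3.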